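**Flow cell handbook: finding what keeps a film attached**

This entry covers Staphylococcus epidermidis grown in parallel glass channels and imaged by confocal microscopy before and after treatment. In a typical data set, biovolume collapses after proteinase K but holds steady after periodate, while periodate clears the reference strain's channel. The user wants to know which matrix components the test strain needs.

The only evidence against poly-N-acetylglucosamine (PNAG) here comes from periodate, which can spare PNAG-dependent films even while clearing a reference.

1. Treat fresh channels with dispersin B (20 µg/ml, 30 minutes, 30°C), because it cuts PNAG's backbone.
2. Rinse buffer controls at identical flow, because shear also removes biomass.
3. Record a mixed matrix if both enzymes reproducibly remove more than buffer, because protein and PNAG can both be necessary.
4. Include a parallel periodate channel to check its reliability locally, because resistance varies between labs and some see none.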